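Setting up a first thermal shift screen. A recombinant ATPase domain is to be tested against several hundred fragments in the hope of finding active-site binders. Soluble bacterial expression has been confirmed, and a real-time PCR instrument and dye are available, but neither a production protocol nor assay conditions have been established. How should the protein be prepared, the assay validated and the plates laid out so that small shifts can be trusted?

Make one 5 to 10 mg batch by affinity purification, tag cleavage and gel filtration, then freeze aliquots. Check A260/A280: much above 0.6 suggests nucleic acid or retained nucleotide, which could mask the site. If so, treat with nuclease and phosphatase, then repurify.

Start with 20 µL containing 2 to 5 µM protein, 5× SYPRO Orange, 25 mM HEPES pH 7.5, 150 mM NaCl and 2 mM MgCl2, ramping at 1°C/minute. Require one transition, DMSO tolerance, dose-dependent ADP stabilisation and a whole-plate standard deviation below 0.2°C.

Screen at 1 mM in 2% DMSO on rearranged duplicate plates, scattering eight DMSO and four ADP controls per 96 wells. Retest shifts exceeding three standard deviations by titration, including protein-free wells, then confirm the site by NMR with ADP competition.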